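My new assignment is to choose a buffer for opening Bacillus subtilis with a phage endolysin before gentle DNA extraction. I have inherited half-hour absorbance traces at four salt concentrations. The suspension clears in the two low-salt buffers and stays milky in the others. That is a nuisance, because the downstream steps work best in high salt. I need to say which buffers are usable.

Staying milky for thirty minutes doesn't make a buffer unusable. Unfavorable conditions can stretch the quiet period before lysis beyond an hour, possibly because wall damage has to build up before cells burst. For an extraction, I might happily wait.

I'll therefore follow all four buffers for three hours or more, until the curves flatten, with one enzyme concentration throughout. I'll begin around OD 0.6, take readings each minute and shake briefly at five-minute intervals. Bacillus can lyse by itself, so every buffer needs its own enzyme-free control.

I'll fit the control-corrected data to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], which falls from A1 to A2 around time t0 with width τ. Then t0 − 2τ tells me how long I wait, and (A1 − A2)/(4τ) tells me the peak clearing speed. My recommendation will give both, from completed curves only, with final turbidity checked against the raw readings.

Long delays aren't established for this enzyme. If high salt still shows nothing, I'll write that no lysis occurred within that time at that dose.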